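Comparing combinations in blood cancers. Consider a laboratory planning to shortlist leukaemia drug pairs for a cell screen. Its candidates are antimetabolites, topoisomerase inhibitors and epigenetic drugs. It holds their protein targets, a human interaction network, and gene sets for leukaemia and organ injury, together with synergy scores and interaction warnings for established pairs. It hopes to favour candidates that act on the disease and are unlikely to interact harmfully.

Nearness to toxicity genes should be checked before it is used to reject a candidate. Among pairs rich in kinase inhibitors and taxanes on STRING, synergistic pairs without warnings are nearer both disease and toxicity genes than antagonistic pairs with warnings in most cancers. Propagation with enrichment largely sends disease scores one way and general and liver toxicity scores the other, leaving heart and nerve scores reversed. For leukaemia drugs, a similar problem is a fair suspicion, and enrichment is a sensible first try.

Using STRING edges above 400, start a random walk at each pair's pooled targets, with restart probability 0.5. Rank the other genes, keep those above the elbow, and calculate positive-tailed, preranked enrichment for separate disease and toxicity sets of 5–500 genes.

Treating these scores as harm is still a bet, so apply both methods to held-out established pairs, with and without warnings, matched for synergy and class. Add random targets of matching number and degree, unrelated sets, and toxicity sets lacking disease genes. Shortlist by separation if it reliably recognizes warnings and enrichment does no better, by enrichment if that proves reliable and better, and otherwise by measured toxicity.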